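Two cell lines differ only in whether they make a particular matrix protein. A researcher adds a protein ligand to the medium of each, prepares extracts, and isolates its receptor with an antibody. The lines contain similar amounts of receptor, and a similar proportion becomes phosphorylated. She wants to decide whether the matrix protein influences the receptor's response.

**1. Has she shown that the receptors respond equally?**

No. She has shown similar net phosphorylation. Her antibody collects receptors from throughout the cell, whereas ligand binds those on the outside. Without the matrix protein, a different share may be exposed, offsetting a change in how strongly each responds.

**2. What should she measure next?**

She needs the starting surface pool, taken from parallel dishes given no ligand, because activation can trigger endocytosis. She should biotinylate intact cells with an impermeable reagent, quench, lyse, and blot the streptavidin-bound fraction. Receptor divided by a stable surface control gives S. The input lysate gives total receptor, T.

**3. How should she calculate and report the answer?**

With R as baseline-subtracted phospho/total, she should normalize R, S and T to the normal line and find R × T/S in every replicate. Unchanged R and T with half the surface receptor would imply twice the activation per exposed receptor. She should publish R and S alongside this index, which neither proves direct regulation nor necessarily predicts cellular output.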